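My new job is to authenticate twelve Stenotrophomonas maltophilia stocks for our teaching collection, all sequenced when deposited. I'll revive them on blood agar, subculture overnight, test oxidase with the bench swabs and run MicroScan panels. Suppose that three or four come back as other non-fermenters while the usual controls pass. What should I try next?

Every verdict would have passed through one source of one reagent. Sources differ in ways that labels omit, and the organism tends to get the blame. Virologists meet this when an apparently weak strain grows well from an independently made stock, the first probably having held interfering particles.

Rethawing would leave my swabs unchallenged, and I might discard good cultures. Oxidase products can disagree on S. maltophilia, for no established reason, and a positive entry is enough to change MicroScan's answer.

So I'd compare another maker's product with ours on the controls and several independently confirmed S. maltophilia, then retest any positive stocks. Positives with both products stand. Where the better-verified product reads negative, I'd recalculate with the same wells. Recovering S. maltophilia at 85% probability or more would point to the oxidase step.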